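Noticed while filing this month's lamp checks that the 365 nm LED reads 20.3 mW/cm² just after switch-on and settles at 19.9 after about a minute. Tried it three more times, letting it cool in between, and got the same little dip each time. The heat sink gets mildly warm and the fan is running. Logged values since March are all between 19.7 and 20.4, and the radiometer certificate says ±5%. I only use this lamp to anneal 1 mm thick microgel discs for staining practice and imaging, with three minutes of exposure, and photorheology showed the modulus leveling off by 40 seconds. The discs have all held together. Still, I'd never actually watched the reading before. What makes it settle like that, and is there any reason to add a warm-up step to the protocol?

That's normal LED warm-up, and there's no reason to add a step. An LED turns current into light slightly less efficiently as its chip heats, so the output falls until the heat sink carries heat away as fast as it's produced. A small, repeatable dip that resets on cooling is just what you'd expect.

Yours is about 2%, and both readings fall within the range you've logged since March. Three minutes at 19.9 mW/cm² delivers about 3.6 J/cm², and the brighter first minute adds less than 1% to that. Since the modulus levels off by 40 seconds and you expose for over four times as long, the discs will come out the same from a cold or warm start.

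For the monthly log, take the reading at a consistent time, say a minute after switch-on, so that any slow aging is easier to spot. Otherwise, carry on as you are.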